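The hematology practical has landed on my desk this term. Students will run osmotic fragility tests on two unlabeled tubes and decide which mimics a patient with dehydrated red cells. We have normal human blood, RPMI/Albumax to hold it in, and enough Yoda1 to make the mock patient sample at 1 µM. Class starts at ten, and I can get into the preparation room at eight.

Dosing at eight would give the students indistinguishable tubes. In this medium, curves track vehicle for roughly 3 hours and separate at about 6. The quick, 30-minute response belongs to saline with 2 mM calcium.

I should therefore treat the day before. Since that timing is not firmly established, I will rehearse at 37 °C, testing treated and vehicle tubes at 0.5, 3, 6 and 24 hours, alongside a half-hour positive control in the calcium saline. I will adopt an incubation that clearly lowers the tonicity giving half-maximal lysis.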